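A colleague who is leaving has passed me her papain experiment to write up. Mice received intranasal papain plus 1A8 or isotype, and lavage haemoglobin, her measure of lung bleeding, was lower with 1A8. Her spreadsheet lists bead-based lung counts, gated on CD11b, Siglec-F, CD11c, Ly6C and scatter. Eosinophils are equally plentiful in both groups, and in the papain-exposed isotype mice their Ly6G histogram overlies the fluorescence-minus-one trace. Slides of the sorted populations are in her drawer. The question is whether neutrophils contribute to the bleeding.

Papain provokes type 2 inflammation, which is where I would worry about 1A8 taking out more than neutrophils. That happens when recruited eosinophils express Ly6G and are lost during treatment, so that their effects get booked to the wrong cell.

Her eosinophil data settle the matter. The cells show no Ly6G in inflamed animals whose epitopes were never blocked by 1A8, and their numbers are unchanged by treatment. Her gates did not involve Ly6G, so no positive subset was dropped from the tally. There is no eosinophil loss to explain the result, and I have no reason to order anti-CCR3 or an eosinophil-deficient strain. The standard analysis will do.

First, I will match each animal's counts to its haemoglobin reading and treatment record, and check her notebook for traumatic lavages, which could add blood unrelated to papain.

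Second, I will confirm the depletion. I will use her CD11b-positive, Siglec-F-negative, Ly6C-intermediate population and look at the corresponding slides to make sure that they show neutrophils. The percentage removed is 100 × (1 − neutrophils per treated lung / neutrophils per isotype lung), using group means.

Third, I will plot haemoglobin for every mouse and estimate the difference between groups with a 95% confidence interval. If the values are strongly skewed, I will work on a log scale and report a ratio.

Last comes the wording. Assuming that the depletion and the difference both hold up, I will write that neutrophil depletion reduced papain-induced bleeding, supporting a contribution from neutrophils. I will give the depth of depletion alongside, since any remaining bleeding could reflect surviving neutrophils or direct protease damage. Her eosinophil counts and histogram can go into a supplementary panel, and I can start the draft this afternoon.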